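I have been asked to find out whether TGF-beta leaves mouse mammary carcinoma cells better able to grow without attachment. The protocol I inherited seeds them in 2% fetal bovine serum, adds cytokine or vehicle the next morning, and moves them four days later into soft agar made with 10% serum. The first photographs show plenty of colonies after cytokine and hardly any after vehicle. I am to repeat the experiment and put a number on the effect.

Above all, I need to add untreated cells that spend those five days in 10% serum. A line that grows well in agar can lose nearly all colony formation after several days in low serum, even when the gel contains 10%. My vehicle wells could therefore be a suppressed baseline, although I still need them as the matched control.

I have enough cells for vehicle and cytokine at both 2% and 10%, held there from seeding. I will harvest them identically into full serum, plate equal viable numbers in triplicate, and count at two weeks. Efficiency is colonies divided by viable cells plated. I will subtract vehicle from treated within each serum level, since ratios become erratic near zero.

I will read the 10% vehicle wells first. If they grow and TGF-beta beats only the 2% vehicle, it may just be preserving or restoring an existing ability. An increase at both levels would support a broader gain.

Evidence for this serum effect is thin, so my two vehicle arms must tell me whether it applies to these mouse cells.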